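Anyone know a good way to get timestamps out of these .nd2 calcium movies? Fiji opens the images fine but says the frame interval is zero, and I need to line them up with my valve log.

Try Bio-Formats' per-frame timestamps, which are usually there even when the nominal interval reads zero.

1. Open the file through Plugins, Bio-Formats, Bio-Formats Importer, with "Display OME-XML metadata" ticked. Look for DeltaT in the Plane entries, and check the units.
2. To export them in a macro, call `run("Bio-Formats Macro Extensions");`, `Ext.setId(path);` and `Ext.getImageCount(n);`. Then loop over the planes with `Ext.getPlaneTimingDeltaT(t, i);` and `print(i, t);`, starting at zero, and save the Log. Each channel has its own plane, so keep one channel's times.
3. If those are missing, or you have many files, use the Python package nd2. With `f = nd2.ND2File(path)`, calling `pandas.DataFrame(f.events()).to_csv("times.csv")` exports the recorded times. Failing that, open the original in NIS-Elements and export the recorded data from its image properties.

These times are relative to the start of acquisition, so add the file's start time and correct for any offset between the microscope and valve computer clocks. Use the individual timestamps, since pauses and uneven frames make an average interval misleading.

The valve also switches before the solution reaches the cells. Record one switch to a fluorescent solution at your usual flow rate, and you can measure the combined clock offset and tubing delay in one go.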